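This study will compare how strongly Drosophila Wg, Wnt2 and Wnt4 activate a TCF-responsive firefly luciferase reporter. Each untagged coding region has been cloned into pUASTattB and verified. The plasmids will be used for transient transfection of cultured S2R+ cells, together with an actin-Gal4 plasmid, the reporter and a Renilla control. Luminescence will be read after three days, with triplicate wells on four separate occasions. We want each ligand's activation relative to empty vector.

We will use the existing plasmids. These ligands become a problem in pUASTattB when it is injected to make flies, because animals can die without Gal4, probably from background hsp70 activity. That work warrants an insulated backbone at the outset, since adjusting embryo number, DNA dose or temperature may fail. It also warrants a survival check, since labs report different outcomes for Wg. Our constructs go only into cultured cells, so no animal has to develop or breed, and the usual analysis applies.

For each well, we will subtract instrument background and divide firefly by Renilla luminescence. We will average the log ratios across triplicates, treating each transfection occasion as one independent replicate. A linear model will include construct and occasion, and Dunnett's procedure will compare each ligand with empty vector. Estimates will be reported as fold changes with 95% confidence intervals.

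Routine wells lacking Gal4 will show how much signal depends on induction. Conclusions will be limited to this reporter and cell line, because responses depend on the receptors present.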